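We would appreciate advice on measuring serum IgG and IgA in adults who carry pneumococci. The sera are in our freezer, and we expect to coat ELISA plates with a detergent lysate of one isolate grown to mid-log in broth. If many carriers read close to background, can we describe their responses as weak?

Run every serum on biofilm lysate too before describing it that way. Adult carriers generally show little binding to broth lysate and more to biofilm lysate at equal protein, provided the coating strain makes good biofilms. Include TIGR4 if crystal violet shows that yours does not.

Grow the biofilms on polystyrene for 24 hours, wash them, and lyse them exactly as you do the broth cells. Coat the two separately at 2 µg/mL and use sera at 1:1,000. Report both results, reserving "weak" for sera that stay low on each.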